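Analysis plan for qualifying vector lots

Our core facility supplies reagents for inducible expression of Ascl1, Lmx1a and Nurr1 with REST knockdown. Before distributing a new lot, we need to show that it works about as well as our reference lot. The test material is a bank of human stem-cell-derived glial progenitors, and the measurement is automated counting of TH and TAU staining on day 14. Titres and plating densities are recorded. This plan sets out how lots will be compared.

All lots will be assayed in B27/Neurobasal with trophic factors and without CHIR99021, SB431542, LDN193189, Noggin or valproate. Cells will enter this medium on day 3, with doxycycline held at 2 µg/mL from the day following transduction. Conventional NDiff227 with those additives would be expected to shrink the TH signal about tenfold, making sound and weak lots hard to distinguish.

The primary measure will be TH-positive cells per well, divided by the reference lot's count at matched vector dose, plating density and cell batch. We will also report the TH-positive share of TAU-positive neurons. TAU alone cannot qualify a lot, since it does not establish dopaminergic conversion. Ki67 and GFAP will track glial growth, which can dilute percentages based on all nuclei.

This medium has had little independent validation. Before fixing acceptance limits, we will use the reference lot on separate batches to cross bases with complete cocktail, cocktail lacking CHIR99021, and none. Lots intended for adult fibroblasts will need their own assay, retaining CHIR99021 in an N2 base.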